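A few bases before the fluorescent reporter in a gene trap, there may be a hidden splice site. Host transcripts that use it still produce fluorescence, but lose the stretch between the intended site and the reporter. Primers aimed at that stretch recover only correctly spliced transcripts, even when these are a minority.

Primers can also mislead in the cattle bacterium Mycoplasma bovirhinis. Those designed for the reference version of parC, which encodes an antibiotic target, skip a divergent second version. They return a normal sequence even when the unread copy carries a mutation associated with poor drug susceptibility.

In each case, a real signal from one form disguises blindness to another.

**Exercise**

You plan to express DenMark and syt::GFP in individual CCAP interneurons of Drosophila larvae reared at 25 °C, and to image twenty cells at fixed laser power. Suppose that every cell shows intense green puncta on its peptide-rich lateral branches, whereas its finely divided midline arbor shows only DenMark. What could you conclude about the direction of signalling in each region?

**Solution**

Interpreting the blank region means assuming that a probe which finds some outputs finds them all. That fails whenever part of the target lacks whatever the probe depends on.

Dense-core vesicles, which hold peptide, match the intended transcript and the reference gene. Small clear vesicles, which hold classical transmitter and often lie elsewhere, match the forms that escape. Calling the midline "input only" would therefore exaggerate the cell's polarity.

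The result supports peptide output laterally and input at the midline, but leaves midline output unresolved. Staining patterns suggest that syt::GFP mainly accompanies dense-core vesicles in these cells, so its lateral brightness cannot rule out clear-vesicle synapses. Repeat the clones with nsyb::GFP and stain for peptide. Midline DenMark with nsyb::GFP and no peptide would suggest a mixed arbor. Confirm this by serial-section immunogold electron microscopy, accepting clustered clear vesicles or a dense bar opposite a postsynaptic thickening.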